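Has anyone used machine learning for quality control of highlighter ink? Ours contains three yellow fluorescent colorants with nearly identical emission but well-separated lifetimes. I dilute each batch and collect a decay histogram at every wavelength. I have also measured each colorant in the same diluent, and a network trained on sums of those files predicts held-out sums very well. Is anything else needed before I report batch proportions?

Yes, check your scaling. With one factor per file, the network can memorize subtle color differences that actual ink doesn't follow, and badly misjudge a colorant. Held-out sums share those differences, so they won't warn you.

After building each sum, cut the faint wavelengths and divide each remaining histogram by its own maximum, leaving decay shape to carry the answer. Retrain, and give batch files the same cut and scaling. This hasn't been widely validated, so weigh out a few known inks and see whether the old or new model recovers them better.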